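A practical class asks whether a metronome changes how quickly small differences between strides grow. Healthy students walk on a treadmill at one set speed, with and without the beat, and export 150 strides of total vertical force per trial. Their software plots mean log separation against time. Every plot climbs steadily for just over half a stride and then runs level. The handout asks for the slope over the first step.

All the curves finish climbing just after half a stride, and all come from vertical force. Since one step is half a stride, the prescribed window covers nearly the whole rise, and none of the plateau, in both conditions.

Fixed windows cause trouble when the curves being compared bend at different times. That happens when vertical force, which rises for around 0.5–0.75 stride, is analysed alongside centre of pressure, which takes around 1.5–2 strides mediolaterally and longer anteroposteriorly. Waveform period gives no warning of this, and fitting between 10% and 90% of each curve's height is then a practical option. The class has no such mismatch, so the conventional fit is appropriate.

Proceed as the handout says. For each trial, fit a least-squares line to mean natural log separation from 0 to 0.5 stride, and record its slope as the short-term exponent per stride. Subtract each student's uncued value from their metronome value, and report the mean difference with its confidence interval. State the window so that readers can compare the values with other one-step estimates.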